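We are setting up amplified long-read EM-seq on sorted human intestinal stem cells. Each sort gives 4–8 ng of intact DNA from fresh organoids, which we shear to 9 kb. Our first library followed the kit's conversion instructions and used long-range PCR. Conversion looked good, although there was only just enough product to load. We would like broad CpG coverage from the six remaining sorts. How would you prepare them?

Most people would first add PCR cycles. That gives more DNA, but only by copying the same surviving molecules. One break between the adapters prevents a strand from amplifying, and the standard denaturation, 20% formamide at 85 °C, probably breaks some of your long strands.

The useful change is more formamide with less heat. Each percentage point lowers the melting temperature by roughly 0.6 °C, so two-thirds formamide more than compensates for dropping to 80 °C.

1. Include an unmethylated spike-in, and carry out ligation and TET2/BGT protection as before.
2. Clean up with beads and elute in just 6.6 µL. If an eluate is already larger, concentrate all of it, because taking a portion discards unique molecules.
3. Add 13.4 µL formamide to make 20 µL at about 67%.
4. Incubate at 80 °C for 10 minutes and chill immediately.
5. Add the deamination reagents directly, bringing the volume to 100 µL, and incubate as usual. APOBEC tolerates the resulting 13.4% formamide, so do not reduce it or insert a cleanup.
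6. Purify the deaminated DNA and amplify with a uracil-tolerant, long-range polymerase such as KOD One.
7. Remove short products with 0.82–0.9 volumes of ProNex beads, then sequence. Expect a read N50 near 5 kb.
8. Check conversion of the spike-in, since incomplete deamination inflates methylation, and compare with short-read data if you have any.

You should get more library and probably more distinct molecules. The evidence for complexity is limited, and these settings are not a proven optimum. You can check by splitting spare DNA between both conditions with equal PCR cycles. Do that first if your kit has a different enzyme formulation or a smaller deamination volume. Judge duplicates and CpG coverage at matched depth, because raw sequencing output can dip even when complexity improves.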